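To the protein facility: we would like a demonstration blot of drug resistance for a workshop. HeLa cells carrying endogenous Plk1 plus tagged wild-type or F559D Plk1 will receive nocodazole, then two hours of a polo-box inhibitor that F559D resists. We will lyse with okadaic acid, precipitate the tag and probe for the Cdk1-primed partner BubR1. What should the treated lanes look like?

Your readout depends on a second enzyme that is tied to the drug's target. An inhibitor that disturbs both produces more than its advertised effect. In sea urchin embryos, for instance, high doses of the BMP signalling inhibitor Smad6 also suppress Nodal's targets, probably through related machinery, and alter more tissue than BMP loss does.

Here, endogenous Plk1 remains sensitive in both lines, and it helps activate Cdk1. BubR1 may therefore fade in both treated lanes, and your audience would think that the mutant was barely resistant.

Such partners can drop by a third to over half with no competition, nocodazole and okadaic acid notwithstanding, probably because Cdk1 primes them less. Not every lab sees this, so run a pilot with both baits. Probe it also for PBIP1, which Plk1 primes itself, and divide the slow, phosphorylated band by bait. Expect a fall with wild type and little change with F559D. Use that blot, provided that phosphorylated PBIP1 holds steady in the input.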